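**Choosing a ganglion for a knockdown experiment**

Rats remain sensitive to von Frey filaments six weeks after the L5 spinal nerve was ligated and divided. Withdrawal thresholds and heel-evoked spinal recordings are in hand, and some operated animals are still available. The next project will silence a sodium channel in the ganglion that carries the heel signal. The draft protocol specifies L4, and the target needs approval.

**Likely problem**

These data cannot establish L4 as the only source. Rat L5 axons can sprout just above the ligature and grow around it, conducting from the sciatic nerve by two weeks and reaching the paw by three to four. An L4 knockdown could leave a working pathway untouched, and you might wrongly dismiss the channel.

**What to do**

1. Divide the distance from lesion to heel by 4 mm/day, an upper growth rate. For 92 mm, arrival could be around day 23, well before your measurements.
2. In terminal experiments, examine the ventral face of the ligature under a dissecting microscope. Young regrowth is translucent and easily missed, and a secure knot does not exclude it.
3. Make the most informative comparison. Record spinal responses to the heel, free the stump, cut it and all regrowth at the original injury, and record again. Re-cutting also stops most spontaneous L5 firing and may alter spinal excitability, so the difference is not a pure measure of regenerated input.
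4. Verify the cut last, since this test destroys the root. Sciatic stimulation should evoke nothing in centrally cut L5 dorsal root filaments, 30–50 µm thick, sampled across most of the root.
5. In other rats, record those filaments without re-cutting while stimulating the sciatic nerve and probing the heel. Regrowth may vary with surgical technique, so use your own animals.
6. For anatomical support, inject DiI into the paw just after transection in a new cohort, and look for labeled L5 ganglion neurons at six weeks.

**How to decide**

If L5 has no skin responses and spinal responses survive re-cutting, L4 is a reasonable target. If L5 responds to the heel, plan L4, L5 and combined knockdown groups. Reconnection alone does not show that L5 drives withdrawal, and thresholds cannot separate the two pathways.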